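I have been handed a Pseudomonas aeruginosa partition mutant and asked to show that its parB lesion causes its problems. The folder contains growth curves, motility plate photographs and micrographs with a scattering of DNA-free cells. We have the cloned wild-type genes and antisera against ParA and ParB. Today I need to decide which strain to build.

I should restore the native locus and let that strain decide the question. I will integrate a sacB exchange construct, select its excision, and verify by PCR and sequencing that only the wild-type arrangement remains. Then I will compare segregation and motility with parent, mutant and integrant under identical conditions.

Stopping at integration is tempting, but both defects can persist there while ParA and ParB look normal on blots. The reason is unknown and the evidence narrow, so I will score my own integrant too. If the repaired strain recovers, the replaced region is responsible.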